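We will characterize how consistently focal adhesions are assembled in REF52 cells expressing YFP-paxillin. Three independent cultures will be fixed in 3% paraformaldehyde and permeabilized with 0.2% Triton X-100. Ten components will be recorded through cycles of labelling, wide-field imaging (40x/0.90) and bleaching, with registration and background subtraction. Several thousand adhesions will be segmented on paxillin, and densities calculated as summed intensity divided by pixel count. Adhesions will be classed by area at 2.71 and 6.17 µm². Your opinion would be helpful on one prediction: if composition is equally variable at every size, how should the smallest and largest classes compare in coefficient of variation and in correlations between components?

Let's follow a protein in an adhesion. It exchanges with the cytoplasm until fixative crosslinks it, within minutes, and then stays put through detergent, labelling and bleaching. We are measuring a snapshot, so the long cycles cannot remodel it. Some epitopes may deteriorate, but proportional losses across adhesions change neither coefficients of variation nor correlations.

Now we consider pixel averaging, which does favour large adhesions. Assuming pixels roughly 0.2 µm wide, our boundaries are about 70 and 150 pixels, and even a 1 µm² adhesion has 25. Suppose, roughly, that true variation is 30% and pixel noise is 25%. Averaging 25 versus 200 pixels gives observed coefficients of 30.4% and 30.1%, and a true correlation of 0.70 becomes 0.68 versus 0.70. To reach even 35%, small adhesions would need about 90% noise per pixel, which is implausible for decent staining.

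Blur and misregistration also affect small adhesions more, but after alignment they should matter mainly for those near the resolution limit.

We therefore expect nearly equal coefficients of variation and, given the same underlying covariation, nearly equal correlations in the two classes. Any measurement disadvantage for small adhesions should be slight, so a substantial size trend across well-stained components would argue against equal variability.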